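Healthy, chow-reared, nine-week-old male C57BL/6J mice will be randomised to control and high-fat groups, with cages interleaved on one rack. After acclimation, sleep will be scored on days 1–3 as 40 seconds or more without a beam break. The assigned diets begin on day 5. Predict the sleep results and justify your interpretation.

Uneven lighting or noise should not separate the groups, because their cages are interleaved.

The design resembles those in which a calibration is stretched to subjects that differ in something it depends on. CT software tuned to iodine, for example, misjudges calcium by applying iodine's correction for body size. With obese mice, beam scoring can conceal the additional sleep shown by EEG, at cutoffs of 20, 30, 40 or 50 seconds. A recent diet change can also uncouple sleep from activity, so either condition calls for direct measurement.

Here, however, recording ends before the diets begin. Both groups are healthy, lean and eating their usual food, and in such mice the rule agrees with EEG about 90% of the time. I predict more sleep in the light phase than the dark, with only chance differences between groups. Use the 40-second rule as planned and report the results as estimated baseline sleep.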